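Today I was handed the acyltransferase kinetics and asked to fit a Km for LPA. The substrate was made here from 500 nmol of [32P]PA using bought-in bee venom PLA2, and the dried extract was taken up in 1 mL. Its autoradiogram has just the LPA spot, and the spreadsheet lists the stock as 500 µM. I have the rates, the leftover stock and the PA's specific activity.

My Km depends on that 500 µM, which nobody measured. Phosphatase activity in the venom enzyme could have turned some LPA into nonradioactive monoglyceride without adding a spot. That would inflate every listed concentration, and the Km with them.

I'll count an aliquot and divide its LPA counts by the PA's decay-corrected specific activity, which surviving LPA retains, then rescale the concentrations. I'll also look for monoglyceride against a standard, using hexane/diethyl ether/acetic acid (60:40:1) and primuline. If it's there, it might affect the rates, so I'll purify the LPA and repeat them.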